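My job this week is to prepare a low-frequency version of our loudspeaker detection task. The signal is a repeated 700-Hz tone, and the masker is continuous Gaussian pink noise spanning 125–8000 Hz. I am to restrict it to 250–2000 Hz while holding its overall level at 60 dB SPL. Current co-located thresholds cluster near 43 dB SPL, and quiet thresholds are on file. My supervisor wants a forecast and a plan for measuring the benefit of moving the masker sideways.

Will an energy calculation be enough? It can fail badly when a masker consists of a few randomly changing tones. Confining those to about three octaves around the signal can remove the listener's ability to pick it out, costing roughly 20 dB. But my masker is steady noise. It has no separate pitches to confuse with the signal at either bandwidth, and detection depends mainly on noise power in the auditory filter at 700 Hz. I can use the ordinary calculation.

1. I'll start with the widths. Pink noise has equal power per octave, and the range goes from six octaves to three. At fixed overall level, power near the signal rises by 10 log10(6/3), or 3 dB.

2. The auditory filter there is roughly 100 Hz wide, so both new edges lie well outside it. My forecast is therefore 43 + 3, or about 46 dB SPL.

3. I'll calibrate at the head position for each loudspeaker, confirming both the overall level and the 3-dB increase near 700 Hz. That will catch any failure to rescale the noise after filtering.

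4. I'll start our usual two-down, one-up tracks at about 60 dB SPL, keeping the existing step sizes and limits. Each listener will get a practice track and three scored tracks per condition.

5. I'll balance the order of co-located and separated conditions across listeners, then subtract each person's separated threshold from their co-located threshold to obtain spatial release.

6. I'll compare the separated thresholds with the quiet thresholds on file, as usual, to make sure audibility is not limiting the benefit.

I'll tell my supervisor to expect a rise of about 3 dB and book sessions of the normal length.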